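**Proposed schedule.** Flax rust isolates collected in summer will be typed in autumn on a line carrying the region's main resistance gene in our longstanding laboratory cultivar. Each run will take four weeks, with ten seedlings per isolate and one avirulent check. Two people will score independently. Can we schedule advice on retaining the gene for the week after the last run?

**Colleague's comments.** That date assumes that one familiar stock speaks fairly for the gene. Such stocks can harbour weaknesses that surface only under particular challenges. A worm strain with an unnoticed copper-import defect grows almost normally on one bacterial diet and slowly on another, inviting blame on the wrong mutation.

Your cultivar might similarly cope with the check but falter against other avirulent isolates. You would then recommend retiring a gene that still works.

I cannot say that flax does this, but canola does, for reasons still unknown. Some blackleg isolates held to 3–4 out of 9 by LepR1 in Topas reach 7–8 on a Westar-derived LepR1 line, even while others remain restricted.

Please order seed now with your gene in a strongly expressing background, and validate it using several avirulent isolates and a virulent one. Add a four-week run to retest apparent virulence on that line and its susceptible parent. Schedule the advice after that run, and mark high scorers as undetermined in any earlier report.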